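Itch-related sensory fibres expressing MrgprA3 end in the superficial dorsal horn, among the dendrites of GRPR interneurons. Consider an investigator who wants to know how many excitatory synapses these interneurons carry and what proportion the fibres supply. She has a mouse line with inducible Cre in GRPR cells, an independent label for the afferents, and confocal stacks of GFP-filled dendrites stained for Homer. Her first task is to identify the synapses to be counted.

For this population, synapses should be labelled genetically. Homer staining is faint or nearly absent at many of them, even though Homer1 mRNA is undiminished and nearby synapses label strongly. It therefore understates totals and may distort input proportions.

Inject Cre-dependent PSD95-tagRFP and GFP vectors together. In dendrites carrying both, mark tagged puncta with the afferent channel hidden, then reveal it and calculate the proportion contacted. Per-cell totals require sparse labelling and reconstruction. The tag may miss or modify synapses, so check apposition to glutamatergic boutons and compare spine density with fill-only material.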